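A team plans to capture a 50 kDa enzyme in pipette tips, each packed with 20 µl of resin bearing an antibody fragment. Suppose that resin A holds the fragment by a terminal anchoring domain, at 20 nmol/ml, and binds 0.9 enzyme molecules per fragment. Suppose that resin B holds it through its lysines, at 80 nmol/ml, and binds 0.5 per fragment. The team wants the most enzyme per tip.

A hasty choice of A, for its better-performing fragments, would give up over half the estimated capacity.

**Question 1. How much should each tip bind?**

Multiply ligand density in nmol/ml by targets per ligand and target mass in kDa, then divide by 1,000. A gives 20 × 0.9 × 50 ÷ 1,000 = 0.9 mg/ml, or 18 µg per tip. B gives 2 mg/ml, or 40 µg. Its fourfold density outweighs its poorer efficiency.

**Question 2. Does random coupling always win?**

No, it can be sparse or inactivate a ligand. Its roughly twofold advantage is established for heavily biotinylated albumin on streptavidin M18 Affi-Gel 15, relative to Sephadex G-100 saturated with the oriented fusion. For antibody fragments in tips, dense coupling is a starting point.

**Question 3. What should the team do?**

They should overload a B tip and a ligand-free tip using their normal pipetting time, subtract unbound and washed-out enzyme from input, correct for the blank and assay the eluate. They should begin with B and load below that measured capacity.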